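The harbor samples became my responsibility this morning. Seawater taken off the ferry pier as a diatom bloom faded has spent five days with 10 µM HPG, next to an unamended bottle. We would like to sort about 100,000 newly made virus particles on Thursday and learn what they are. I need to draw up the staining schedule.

Thursday has to accommodate a six-hour click. Virions are barely detectable by the sorter, and stopping at 30 minutes risks losing them. Going long with sparse dye and no oxygen can make them brighter, cut background and keep their DNA amplifiable. I will degas everything with argon, then bring both concentrates to 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide. The tubes will stay nearly full, capped and dark at room temperature, and the unamended sample will define my gate.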